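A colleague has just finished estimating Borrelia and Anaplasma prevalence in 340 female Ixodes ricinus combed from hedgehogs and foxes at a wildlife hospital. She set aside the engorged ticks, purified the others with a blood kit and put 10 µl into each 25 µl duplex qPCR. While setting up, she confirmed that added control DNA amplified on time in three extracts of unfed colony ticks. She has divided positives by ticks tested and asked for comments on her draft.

The draft may understate both prevalences, because nothing yet shows that the negative extracts could amplify. Excluding engorged ticks is no safeguard, since flat ticks from animals can also inhibit the reaction after kit purification. Her colony ticks cannot stand in for them. Even three hospital ticks would have been too few, because an extract tends either to work normally or to fail outright, and most work.

She should select 40–50 negatives from both hedgehogs and foxes, covering the feeding stages she included. With both targets spiked into the master mix, she should assay each at 2, 5 and 10 µl and include a spike-only control. Missing curves must be counted separately for Borrelia and Anaplasma, as success with one does not vouch for the other. Not every laboratory sees this problem, and this check will show whether hers does.

Only a volume without failures is acceptable, and 2 µl is the likely choice. She should rerun all negative calls at that volume in duplicate and recalculate. Scaling up her figures by the spike failure rate is no substitute, because negatives are enriched for inhibited extracts.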